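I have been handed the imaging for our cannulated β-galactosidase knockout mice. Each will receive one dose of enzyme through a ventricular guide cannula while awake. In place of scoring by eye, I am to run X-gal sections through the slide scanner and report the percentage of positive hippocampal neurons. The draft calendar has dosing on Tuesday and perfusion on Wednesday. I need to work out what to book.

I need to move the perfusions first. On Wednesday the stain will probably be mostly perivascular, and the scanner cannot count neurons that have yet to turn blue. Fluid turnover is fast, but neuronal staining takes about two days, and a cannula gives me no reason to expect otherwise. I will book Thursday, a full 48 hours after dosing, and hold a few mice until Friday or Saturday because that timing is thinly supported. If I find only blue vessels, I will sample later before reporting failed delivery.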